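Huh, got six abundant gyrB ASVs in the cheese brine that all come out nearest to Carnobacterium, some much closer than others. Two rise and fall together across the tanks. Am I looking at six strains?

Not necessarily. My bet is fewer organisms, with the distant ASVs being parE, a paralogue that degenerate gyrB primers often amplify in lactic acid bacteria. Your pair could be gyrB and parE from one organism.

Translate all six and compare them with both proteins from Carnobacterium and relatives such as Marinilactibacillus and Alkalibacterium. A distant but true gyrB may belong to a poorly represented brine species.

Then look at the pair. One of each gene at a steady ratio suggests one organism, so count it once. Two gyrB sequences suggest co-occurring lineages, unless one is much rarer and a base different, which could be error.

Even true gyrB ASVs can each hide several strains, so if the number matters, sequence genomes from isolates.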